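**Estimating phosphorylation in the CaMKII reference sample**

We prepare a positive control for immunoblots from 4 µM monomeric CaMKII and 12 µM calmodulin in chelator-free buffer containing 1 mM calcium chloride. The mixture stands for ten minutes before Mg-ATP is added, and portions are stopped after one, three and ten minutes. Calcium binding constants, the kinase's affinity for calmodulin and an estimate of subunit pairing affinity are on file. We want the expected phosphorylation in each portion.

1. **Calculate fully loaded calmodulin (CaM4) directly from the equilibrium Adair-Klotz equation.** With free calcium c and stepwise association constants K1 to K4, its fraction is K1K2K3K4c⁴/(1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴). This treatment can inflate modeled autophosphorylation about a hundredfold when calcium is limiting, below roughly 50 µM, and the readout comes within seconds. Our sample spends ten minutes in 1 mM calcium, so both lobes have ample ions and time to fill. Equilibrium is appropriate.

2. **Confirm the value of c.** Calmodulin at 12 µM can take up 48 µM calcium in its four sites, leaving about 950 µM. Allow for some binding to ATP once it is added. The remainder is still saturating, and the CaM4 fraction should be close to one.

3. **Let only CaM4 bind the kinase.** Partly loaded forms are too scarce to matter. For total kinase E, total CaM4 M and dissociation constant Kd, the complex concentration is [S − √(S² − 4EM)]/2, where S = E + M + Kd. Use this quadratic because binding removes an appreciable share of the calmodulin. Expect nearly all 4 µM kinase to be occupied.

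4. **Integrate phosphorylation from the moment ATP arrives.** Allow occupied subunits to pair with the affinity on file and to react at about 1 per second within a pair. Monomers must meet, so this rate does not apply to the entire pool at once. Read the curve at 60, 180 and 600 seconds.

5. **Vary pairing affinity over its plausible range.** It sets how many subunits can react at a time, whereas resolving individual lobes would barely change this prediction.

6. **Compare the curve with the blot.** Predicted product must never exceed 4 µM. Because the rates are approximate, confirm that the signal has leveled off before choosing a portion as the reference.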